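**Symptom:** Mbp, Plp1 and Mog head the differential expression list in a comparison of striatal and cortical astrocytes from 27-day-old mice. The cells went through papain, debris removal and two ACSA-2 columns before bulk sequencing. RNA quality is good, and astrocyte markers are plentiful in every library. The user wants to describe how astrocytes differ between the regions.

**Likely cause:** O4-positive oligodendroglia can make up a third of this eluate, leaving only around 60% astrocytes. They probably bind ACSA-2 beads, so both columns retain them.

**Remedy:** Prepare fresh cells. Following Fc block, add anti-O4 beads for 15 minutes in the refrigerator, wash, and run a magnetic column. Only afterwards label the flow-through and washes with ACSA-2 beads and select. Expect roughly 85% astrocytes and 6% O4-positive cells, but confirm by staining each region, as supporting evidence is limited. Persistent myelin hits need in situ confirmation.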